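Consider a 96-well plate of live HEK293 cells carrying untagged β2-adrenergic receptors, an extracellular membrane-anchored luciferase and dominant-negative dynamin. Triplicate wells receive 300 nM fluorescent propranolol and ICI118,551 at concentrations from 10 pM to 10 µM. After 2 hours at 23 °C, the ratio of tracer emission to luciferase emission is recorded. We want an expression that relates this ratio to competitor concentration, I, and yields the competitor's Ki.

Specific signal is roughly proportional to surface receptor density, N, times occupancy. With tracer concentration L,

S(I)/S(0) = [N(I)/N(0)] / (1 + I/IC50), where IC50 = Ki(1 + L/Kd).

A simple sigmoid therefore requires N to be independent of I. Blocking endocytosis cannot guarantee this, because receptors still arrive. At room temperature, low ICI118,551 concentrations lift S(I)/S(0) above one, possibly by increasing N, though this is untested. Incubate for the 2 hours on ice instead, which restores the normal curve. Confirm a monotonic decline and equilibrium, fit IC50, and solve for Ki using Kd measured on ice.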